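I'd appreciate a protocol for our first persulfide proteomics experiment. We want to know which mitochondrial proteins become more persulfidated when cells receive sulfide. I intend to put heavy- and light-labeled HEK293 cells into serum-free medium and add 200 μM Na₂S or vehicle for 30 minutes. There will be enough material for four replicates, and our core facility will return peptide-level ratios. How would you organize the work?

Hold back the four replicates until you have compared donors. With exactly that treatment, expect almost no measurably increased sites in HEK293 cells. Swap in Na₂S₄ and nearly all quantified sites go up.

Sulfide needs an oxidation step to modify reduced thiols, while polysulfide reacts directly. That might explain the gap, or the dose or timing might miss the rise. Results also vary across labs for unknown reasons, with sulfide salts raising total persulfidation in endothelial and some other cells treated for 1 to 24 hours. You need to see what happens in your hands.

1. Set up a pilot with vehicle, Na₂S and Na₂S₄, using your planned dose and time for both donors. Na₂S₄ is your positive control.
2. Stop the treatment with trichloroacetic acid and label the denatured proteins with iodoacetyl-biotin. Combine heavy and light samples, digest, and save an unenriched portion.
3. Bind the rest to streptavidin, release with TCEP and alkylate. Analyze only the cysteine-containing peptides from this fraction. The extra sulfur is lost on release, so your assignments will be indirect.
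4. Divide each treated-to-vehicle ratio by the median for non-cysteine peptides in the saved portion. Ask the core not to center the eluate, as that would wipe out a broad increase. Don't count identifications as hits, because vehicle cells give plenty.
5. For the main run, swap labels and require quantification in three of four replicates, at least a 1.3-fold rise, and a one-sample t-test p ≤ 0.05.

Should both donors look flat in the pilot, go over your reagents, enrichment and normalization. Should only polysulfide work, try different sulfide doses and times or measure total persulfidation, remembering that small changes and scarce mitochondrial proteins can be missed. Should Na₂S work, continue, though its trace polysulfide means you can't simply credit H₂S.

Spend the replicates on Na₂S only after seeing a rise. If a map of susceptible mitochondrial sites would meet your aim, spend them on Na₂S₄.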